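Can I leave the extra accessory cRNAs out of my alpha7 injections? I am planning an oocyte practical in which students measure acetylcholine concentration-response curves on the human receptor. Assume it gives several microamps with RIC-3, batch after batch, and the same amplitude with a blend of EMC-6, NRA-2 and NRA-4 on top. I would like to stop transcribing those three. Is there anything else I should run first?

You can drop them without another experiment. The deciding fact is that RIC-3 already gives you several microamps reliably.

There is a situation in which an unhelpful blend is poor grounds for discarding its ingredients. It arises when a receptor is silent or nearly so with RIC-3 and you are hunting for something to rescue it. ACR-16 from Brugia malayi is the known example: NRA-2 brings out a small current, and blends containing NRA-2 give less or nothing. Someone in that position should add each candidate to RIC-3 individually, compare those groups with the blend, and retain the blend only if it is at least as good as the best of them.

You have no missing current to recover, so there is no rescue for the blend to conceal. Your comparison does not prove that each protein is inert individually, but you don't need that claim to run a practical. Even if one raised the amplitude somewhat, your students already have plenty of signal. Inject alpha7 with RIC-3 and stop making the other three.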